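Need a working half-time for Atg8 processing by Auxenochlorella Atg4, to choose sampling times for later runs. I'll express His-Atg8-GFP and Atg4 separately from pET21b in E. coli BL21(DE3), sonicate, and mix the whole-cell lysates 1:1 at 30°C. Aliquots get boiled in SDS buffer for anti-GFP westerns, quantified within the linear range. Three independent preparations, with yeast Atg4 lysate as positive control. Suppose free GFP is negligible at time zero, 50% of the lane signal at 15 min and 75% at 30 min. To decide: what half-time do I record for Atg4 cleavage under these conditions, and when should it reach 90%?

The uncleaved fraction falls from 100% to 50% to 25% over successive 15 min intervals, which fits first-order loss with a rate constant of about 0.046 per minute.

This type of assay was established with yeast and animal proteins. It relies on Atg4 recognizing folded Atg8 and cutting after its conserved glycine, with no need for membranes or other eukaryotic factors. An algal enzyme paired with its own Atg8 should share those properties. The readout also relies on GFP surviving as a stable fragment, which it generally does in bacterial lysate.

Bacterial proteases could release GFP by cutting near the junction, but they would have to supply a substantial share of the cleavage to alter the sampling plan. BL21(DE3) is deficient in Lon and OmpT, and the fusion has already endured hours of expression and then lysis with negligible free GFP. Background proteolysis that suddenly removes half of it in 15 min is therefore unlikely. Substrate mixed with empty-vector lysate for an hour would confirm this cheaply.

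Whole-cell lysate could also contain aggregated fusion that appears on the blot but cannot be cut, or Atg4 could lose activity as its catalytic cysteine oxidizes. Either would slow the approach to completion. However, the second interval removes the same fraction as the first, so neither appears important through 30 min, although a small resistant fraction could delay the final stage.

The working half-time to record is 15 min, with 90% cleavage expected at about 50 min, calculated as 15 × log2(10). Sampling at 0, 5, 10, 15, 30, 50 and 75 min will cover the curve and check that extrapolation. The value applies to these lysates mixed 1:1 at 30°C and will shift with the concentration of active Atg4.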